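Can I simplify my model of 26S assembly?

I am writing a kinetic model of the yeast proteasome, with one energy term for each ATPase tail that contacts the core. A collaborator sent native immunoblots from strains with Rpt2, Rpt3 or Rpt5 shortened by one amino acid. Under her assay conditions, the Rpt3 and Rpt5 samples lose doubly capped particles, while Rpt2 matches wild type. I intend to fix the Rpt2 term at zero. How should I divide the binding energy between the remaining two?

Keep the Rpt2 term for now. Trimming one residue does not reliably eliminate a tail's contribution. It sensitizes Rpt3 and Rpt5 to Nas6, which dissociates weakened proteasomes, but Rpt2's smaller effect emerges only when all three HbYX residues are gone.

Ask your collaborator for that deletion, which is viable and retains sufficient 26S. She should blot ATP-containing mutant and wild-type extracts given 0, 0.1 and 1 µM Nas6, looking for fewer doubly capped particles and more free regulatory particle. The Rpt2 evidence is qualitative, so assigning energies will require binding measurements.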